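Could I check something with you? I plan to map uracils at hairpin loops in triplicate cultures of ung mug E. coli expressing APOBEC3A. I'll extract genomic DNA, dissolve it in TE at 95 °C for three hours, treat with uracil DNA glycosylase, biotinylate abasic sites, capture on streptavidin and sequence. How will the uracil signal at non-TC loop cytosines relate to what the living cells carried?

This readout responds to any reactive abasic site present at biotinylation. It cannot tell whether that site came from a uracil made by APOBEC3A, a uracil made after extraction, or a lost purine.

The main concern is therefore the three hours at 95 °C. The DNA will be denatured, and single-stranded cytosine deaminates at roughly 10⁻⁷ per second at this temperature. That converts roughly one or two cytosines per thousand, giving thousands of uracils per genome. The cellular burden is more plausibly tens to hundreds, and non-TC sites are a minority because APOBEC3A prefers TC. Heat has little such preference, so it will distort these weaker sites most. Tris also becomes more acidic when hot, encouraging depurination, which adds labelled sites and strand breaks even without glycosylase.

Capture or sequencing bias could also favour some hairpins, but it would need to be strong and locus-specific to imitate real hotspots, and input and control libraries should reveal it. It is a smaller concern than the heat damage. Most hairpins will be melted at 95 °C, so that damage should be widespread, obscuring real loop preferences more than creating them.

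If the cells carried no uracil at non-TC loops, this protocol would still yield signal there, reproducibly across all three cultures. Similar signal would appear in cells expressing inactive APOBEC3A.

The non-TC loop signal will therefore greatly overstate what the living cells carried and will mostly reflect sample preparation, although the strongest real hotspots may remain visible. Subtracting so large a background is unlikely to rescue weak sites. The DNA should instead be dissolved at 4 °C to room temperature, with existing abasic sites blocked before glycosylase treatment, and compared with inactive-enzyme and no-glycosylase controls. A heated aliquot of the same DNA would measure the artefact directly.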